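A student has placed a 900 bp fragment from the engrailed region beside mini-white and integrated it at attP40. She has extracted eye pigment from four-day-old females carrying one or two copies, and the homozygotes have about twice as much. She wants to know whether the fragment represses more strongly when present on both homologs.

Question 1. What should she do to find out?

Answer. She should measure heterozygotes and homozygotes of the same reporter without the fragment, also at attP40, alongside her line. With age and sex matched, she then calculates:

Pairing-sensitive silencing (PSS) score = (test heterozygote / test homozygote) / (control heterozygote / control homozygote).

A score clearly above 1, allowing for uncertainty in all four measurements, indicates PSS.

Question 2. Why does her twofold increase leave the matter open?

Answer. At some sites, mini-white alone gives far more than double the pigment in homozygotes. If her control rose sixfold, her score would be (1/2)/(1/6) = 3, revealing silencing. If it merely doubled, the score would be 1. Evidence on the size of this baseline is limited, so she must measure it. Until then, PSS is undetermined.

Question 3. Would a score near 1 show that the fragment is inactive?

Answer. No. It could repress both genotypes equally, which she can check by dividing control pigment by test pigment for each zygosity. It could also show PSS at other sites, each requiring its own control.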